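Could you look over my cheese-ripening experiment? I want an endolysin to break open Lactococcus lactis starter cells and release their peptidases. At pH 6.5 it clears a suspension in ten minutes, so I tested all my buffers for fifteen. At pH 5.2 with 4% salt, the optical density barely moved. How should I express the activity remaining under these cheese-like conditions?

Repeat the measurement for at least three hours, continuing until any decline levels off. An unfavorable buffer can postpone rapid lysis well beyond fifteen minutes, making a useful enzyme look dead. Keep doses equal and correct against enzyme-free cells in each buffer.

Fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with upper and lower plateaus A1 and A2, midpoint t0 and width τ. Give two numbers per buffer: lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ). Not every endolysin lags, and the longer traces will show whether yours does.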